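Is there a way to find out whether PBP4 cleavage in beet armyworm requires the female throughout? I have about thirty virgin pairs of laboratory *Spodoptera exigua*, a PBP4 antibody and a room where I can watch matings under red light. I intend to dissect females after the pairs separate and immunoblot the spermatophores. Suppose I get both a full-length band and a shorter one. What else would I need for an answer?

**Best answer:** A male *S. exigua* whose mate is removed five minutes into copulation goes on to complete his spermatophore outside her, and PBP4 is still cleaved in it. Its cleavage therefore does not need her continued presence.

Your dissections couldn't show this by themselves. Each of those spermatophores forms against female tissues and secretions, so a shorter band is hard to attribute to either partner. You need a sample finished without further contact with her, and you can get it this way.

1. Set up the pairs and note when each starts coupling. Completion time and success rate aren't established, so hold some pairs as spares.
2. Five minutes after coupling starts, gently remove the female.
3. Keep the male alive and let him carry on. This is the crucial step. Five minutes is when she leaves, and you should not collect at that moment.
4. Watch him, and collect the spermatophore once he has completed it.
5. Dissect accessory glands from virgin males. These are your reference for PBP4 before transfer. Don't treat the external spermatophore as an intact control, because cleavage happens there too.
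6. To see whether the collection method matters, let other pairs mate naturally and dissect out their spermatophores. Cleavage progresses with time, so freeze both kinds at the same interval after coupling begins, choosing a time when both are finished.
7. Extract the samples identically and immunoblot them side by side.

Read the external lane against the gland lane, looking for cleavage products that appear after the protein leaves the glands. A protease from the male is the likely cause, although secretions picked up from the female during coupling could supply or activate the enzyme. Assign some of your thirty pairs to interruption, and word your conclusion in terms of whether her continued presence is needed.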